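A detector that needs one feature overlooks every form of its target that lacks it. I met this twice in today's reading. In mixed rat brain cultures, the lectin IB4 stains round microglia brightly but can barely show branched ones, so a change of shape passes for a change in numbers.

And serum against a protein's tail may stop binding when that end is tagged, possibly because the free tip is gone. The protein is still on the blot, but I would call it depleted.

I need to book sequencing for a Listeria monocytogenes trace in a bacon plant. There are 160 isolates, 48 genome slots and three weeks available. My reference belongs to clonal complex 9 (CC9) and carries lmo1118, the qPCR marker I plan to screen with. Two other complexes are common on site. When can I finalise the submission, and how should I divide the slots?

My shortlist would also hang on one feature, and anything without it would drop out unseen. The reference is my round cell or untagged protein. Filling the run straight after that screen could lose true matches and their locations.

Members of one clone can differ in carrying lmo1118, so I can dismiss only isolates shown to be something else. In week one I'll set cycle threshold cutoffs just above known positives, checking known negatives at similar DNA input, and screen for CC9. In week two I'll test negatives for the other complexes, removing only clear positives. Then I can submit. Unassigned isolates of confirmed species get slots first, and CC9 positives across locations and dates get the rest. If slots run short, I'll sample both groups and list unsequenced candidates as unresolved.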